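Under blue light, deazaflavin oxidises the solvent DMSO and hastens its own destruction. I note that comparing photocatalysts in a DMSO-rich mixture, chosen to dissolve iridium complexes, therefore makes it look worse than it is in aqueous buffer.

My herbicide reading is similar. Yeast relying on a plant enzyme can reveal resistance, but acidity strengthens some herbicides and weakens others, probably partly through uptake. One pH can make a sensitive enzyme look resistant. Both tests penalise whatever their common setting doesn't suit.

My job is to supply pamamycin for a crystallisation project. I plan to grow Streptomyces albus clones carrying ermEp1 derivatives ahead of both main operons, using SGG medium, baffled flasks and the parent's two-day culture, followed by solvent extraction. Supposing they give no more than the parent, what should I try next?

I too would be imposing one candidate's conditions on the rest. The two-day culture is my DMSO or my pH: it catches the parent's maximum and could cut the clones short. I might then rebuild perfectly good strains. Unlike solvent or acidity, though, time can be varied within one flask.

These nominally constitutive promoters can postpone production from roughly 12 h to 24 h and sustain it for days longer. Late transcription is likely but unproven. Before seeking stronger promoters, I'll sample triplicates every 12 h through at least 96 h and harvest each clone at its plateau. Reporter activity per dry biomass should tell me separately when and how strongly each promoter works. I'll test balance too, because pairing one strong promoter with one of native strength can beat two strong ones.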